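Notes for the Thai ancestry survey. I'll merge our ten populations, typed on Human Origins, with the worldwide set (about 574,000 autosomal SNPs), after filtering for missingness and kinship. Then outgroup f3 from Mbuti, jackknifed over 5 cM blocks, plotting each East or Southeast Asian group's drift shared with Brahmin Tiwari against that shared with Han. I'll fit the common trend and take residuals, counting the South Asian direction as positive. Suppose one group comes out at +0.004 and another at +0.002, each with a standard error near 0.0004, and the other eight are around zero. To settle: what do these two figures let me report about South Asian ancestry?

The signal begins as allele frequency changes that a test group and a reference both inherited after separating from Mbuti. Drift private to either one drops out in expectation. Filtering removes poorly typed markers and relatives, and typing on one array limits technical differences. Plotting against Han then absorbs general eastern affinity into the trend. South Asian admixture moves a group off that line because it reduces sharing with Han much more than sharing with Brahmin Tiwari.

The displacement could conceivably reflect peculiarities of these two references. However, Brahmin Tiwari endogamy contributes private drift, which has already dropped out. Differences in Han-related ancestry could matter, but would have to move two groups by five and ten standard errors while leaving eight neighbours on the line. Ordinary regional variation is unlikely to do that.

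The identity of the incoming ancestry is partly lost along the way. Brahmin Tiwari carry both West Eurasian-related and indigenous South Asian ancestry, so European or deep Andamanese-related input could also give a positive residual. Either would have to be substantial and concentrated in these two groups. That deserves attention for hunter-gatherers or communities with known European ancestry, but otherwise South Asian contact is the likelier source in Thailand.

The final subtraction also leaves behind the absolute amount. Ancestry common to the groups defining the line disappears into the baseline, and each residual depends on both the admixture fraction and the source's relationship to the references.

The two groups can therefore be reported as showing clear excess South Asian-related affinity (Z of about 10 and 5), most plausibly from admixture, while the other eight show no detectable excess over the trend. The first has the stronger signal, but the figures are not ancestry percentages and do not establish twice the ancestry, a specifically Brahmin source or a date. Proportions would require a model such as qpAdm.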